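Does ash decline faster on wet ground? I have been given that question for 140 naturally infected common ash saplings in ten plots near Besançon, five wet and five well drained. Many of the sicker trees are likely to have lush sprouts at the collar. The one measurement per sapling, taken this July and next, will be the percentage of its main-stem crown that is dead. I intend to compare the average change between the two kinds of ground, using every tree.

The sprouts make me pause, so I should work out whether they can reach my numbers. They matter when necrosis or survival is scored on tagged shoots. In common ash saplings, shoots with over 20 leaves, mostly collar sprouts, show less leaf necrosis and much less death by the next growing season, to judge from a small comparison lacking matched shoots. A tag on one could improve a damaged tree's shoot score.

My only measurement, though, is the dead percentage of the main-stem crown. No shoot stands in for its tree, and growth at the collar contributes nothing to the score. Whatever makes sprouts look healthier, a half-dead crown gets the same value with or without them.

The ordinary analysis is right. I will subtract each sapling's first July score from its second and average those changes within each plot, since drainage varies by plot. Then I will compare the five wet means with the five drained means, using all 140 trees, and report the difference with its confidence interval.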